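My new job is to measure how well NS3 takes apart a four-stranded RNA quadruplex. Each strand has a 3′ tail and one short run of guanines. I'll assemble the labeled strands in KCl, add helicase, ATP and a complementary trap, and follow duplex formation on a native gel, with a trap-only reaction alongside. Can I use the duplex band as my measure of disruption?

Duplex becomes ambiguous when an RNA forms both intramolecular and intermolecular quadruplexes, since either gives the same product. With NS3 and a short-loop model RNA in potassium, it accumulates as the intermolecular band falls and the intramolecular band stays put, so each needs tracking separately.

My strand, though, has just one short guanine tract. It can't fold into a quadruplex alone, and the four-stranded assembly is exactly what I mean to study. I'll take duplex as a fraction of the lane, subtract the matching trap-only value, and report the remainder as disruption by NS3.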